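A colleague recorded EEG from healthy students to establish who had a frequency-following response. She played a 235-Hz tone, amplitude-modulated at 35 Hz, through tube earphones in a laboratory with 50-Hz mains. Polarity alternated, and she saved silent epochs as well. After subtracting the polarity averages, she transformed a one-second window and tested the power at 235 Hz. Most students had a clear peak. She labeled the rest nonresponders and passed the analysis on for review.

The tone was modulated, so it contained sidebands at 200 and 270 Hz, and neither was examined. Phase locking to a sideband is also a frequency-following response. Although sidebands are weaker in the sound, some healthy listeners respond detectably there and not at the carrier. Her labels are therefore premature, and she should reanalyze every student as follows.

First, fix the targets from the stimulus alone. Of 200, 235 and 270 Hz, drop 200 Hz because it is a mains harmonic. The envelope response at 35 Hz belongs in a separate analysis.

Keep the subtraction, since adding the polarity averages would cancel both remaining targets. Keep the one-second window too, without padding, since it holds whole cycles of each.

Divide the power at 235 Hz and at 270 Hz by the mean power of 20 bins around each, skipping mains harmonics and other response frequencies. With locally flat noise and no response, each ratio follows F(2, 40). Two targets call for a level of 0.025 each, giving a cutoff of 4.05. A student who exceeds it at either frequency has a response.

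Next, run this whole rule on equally many silent epochs to estimate false positives. Record with the earphone tube clamped as well, because stimulus leakage contains sidebands too.

Finally, report which frequencies passed. A response at 270 Hz alone is compatible with normal hearing. Where neither passes, review the noise level and trial count and write "not detected," which does not establish impairment.

She should expect only a few labels to change, if any. Evidence on how often this happens is thin, and noise may explain some missing carrier peaks. Recording those students again would show whether their pattern holds.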